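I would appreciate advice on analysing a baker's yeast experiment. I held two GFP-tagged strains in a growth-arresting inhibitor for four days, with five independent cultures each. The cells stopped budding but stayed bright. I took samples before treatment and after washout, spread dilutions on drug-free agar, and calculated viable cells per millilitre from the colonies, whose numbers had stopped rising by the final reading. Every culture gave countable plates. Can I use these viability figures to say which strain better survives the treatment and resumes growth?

Yes, the standard survival analysis will answer that. Viability figures become unreliable after arrest when they come from dye exclusion or fluorescence, since cells may remain intact and bright although they can no longer divide. Your figures come from colonies on drug-free agar. Every survivor you counted has already gone through many divisions after treatment, so you have measured the ability you care about.

For each sample, divide the colony count by the volume plated and multiply by the dilution factor to obtain colony-forming units per millilitre. Correct for any change of volume during washing. Divide each culture's final value by its own starting value to get its surviving fraction.

Take the logarithms of those fractions and compare the strains with Welch's t-test, using the five cultures per strain as your replicates. Average duplicate plates within a culture first. Report the ratio of geometric mean survival with its confidence interval, along with the absolute counts and the incubation time. The strain with the higher surviving fraction is the better survivor under these conditions.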